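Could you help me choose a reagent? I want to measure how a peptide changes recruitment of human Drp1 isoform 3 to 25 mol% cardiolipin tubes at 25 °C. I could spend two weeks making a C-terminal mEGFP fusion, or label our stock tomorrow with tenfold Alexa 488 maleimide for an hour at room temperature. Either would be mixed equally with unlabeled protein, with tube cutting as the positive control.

Look at what that control certifies. It tests a blend, whereas your measurement follows just one ingredient. A functional ingredient can carry a blend through an activity test even when the one being measured is dead. Your unlabeled Drp1 could supply every cut while fluorescence underreports recruitment, and a peptide acting on working scaffolds might seem to do little.

I'd spend the two weeks. Despite the dye's size, that Alexa treatment can remove essentially all lipid-stimulated GTPase activity, sometimes with binding. The C-terminal fusion can retain both, and 0.5 µM of it with 0.5 µM unlabeled protein is a workable mixture. It may be poorly soluble or lose over half its activity, however, and labs disagree about which end tolerates GFP better, so verify your own preparation.

Before mixing, incubate the fusion with tubes for ten minutes, wash, and confirm binding. Then measure phosphate release from 1 µM fusion and 1 mM GTP at 37 °C, with and without 100 µM lipid as 25% cardiolipin liposomes, running wild type alongside. Start the peptide series only if liposomes clearly accelerate the fusion.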